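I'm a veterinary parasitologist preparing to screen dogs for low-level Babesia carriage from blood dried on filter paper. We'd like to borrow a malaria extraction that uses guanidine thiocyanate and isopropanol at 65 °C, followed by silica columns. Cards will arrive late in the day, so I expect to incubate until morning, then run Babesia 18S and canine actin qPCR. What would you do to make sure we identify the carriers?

Cut the incubation to one hour and purify immediately, leaving late arrivals dry until the next day. Use 3 M guanidine thiocyanate with 16.7% isopropanol by volume at 65 °C. In low-density P. falciparum spots, overnight lysis erases the parasite signal while human actin improves. If Babesia behaves similarly, carriers would test negative with reassuring host controls.

Is one hour certain to work for you? No. It prevents the loss in laboratory-made spots of one cultured falciparum strain, though the cause is unknown. Neither the loss nor the remedy is established for Babesia, so it is the first thing to try.

To check, lyse three matched weak Babesia spots for an hour and three overnight, with blanks, in your usual tubes and seals. Finish together, purify, and compare parasite Cts. Disappearance or a rise beyond replicate scatter rules out overnight lysis. If overnight is no worse and blanks are clean, confirm that in your final assay. If both fail, check the alcohol, buffer and PCR.

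Start with one hour, and require a detected weak positive and a clean blank in every batch.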